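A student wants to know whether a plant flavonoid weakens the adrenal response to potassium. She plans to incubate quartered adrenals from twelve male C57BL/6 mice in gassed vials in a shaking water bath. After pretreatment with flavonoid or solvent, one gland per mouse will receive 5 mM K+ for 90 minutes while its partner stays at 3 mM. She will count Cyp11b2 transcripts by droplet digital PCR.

**1. Most people would start with males to avoid estrous variation. Why does that fall short?**

Male fragments show no detectable induction under this stimulus, whereas female fragments roughly double their Cyp11b2 mRNA. However precisely she counts, she would probably have no rise to inhibit. She should use females.

**2. How should she run the experiment?**

She should feed about six eight-week-old females per treatment a diet below 0.02% potassium overnight. Fragments need 30 minutes at 37°C in 3 mM K+, 60 minutes of pretreatment, and then the 90-minute challenge with treatment continued. A group given 10 nM tacrolimus should lose induction. She then compares log2(stimulated/control) between treatments, using each mouse's reference-normalized counts.

**3. What needs checking first?**

A solvent-only pilot should show about a doubling, since these conditions come from perifusion. If it is flat, she should verify sex and diet before adding potassium. The diet's necessity is untested, and evidence on males is thin. Piloting males beside females would show whether hers respond.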